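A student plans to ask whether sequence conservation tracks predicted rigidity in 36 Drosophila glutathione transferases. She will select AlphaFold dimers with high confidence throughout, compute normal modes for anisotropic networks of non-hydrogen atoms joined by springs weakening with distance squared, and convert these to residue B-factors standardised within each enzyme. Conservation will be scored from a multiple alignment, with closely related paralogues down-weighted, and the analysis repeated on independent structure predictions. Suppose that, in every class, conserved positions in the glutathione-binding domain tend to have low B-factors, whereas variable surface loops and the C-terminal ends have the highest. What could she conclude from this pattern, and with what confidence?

In an elastic network, atoms with many close neighbours move least, so low B-factors mainly identify tightly packed regions. Such regions, along with the residues that bind glutathione, usually tolerate few substitutions, making the pattern physically sensible.

Could the mobile loops and ends simply be badly predicted? AlphaFold often leaves uncertain segments loosely packed, which would inflate their calculated motion just where sequences vary most. However, she selects dimers with high confidence throughout, so there is little room for this to generate the trend, and the independent predictions provide a further check. Standardising within each enzyme removes differences in overall scale, while down-weighting close paralogues stops one expanded group from dominating the conservation scores.

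She could therefore conclude, with good confidence if the repeat agrees, that conservation tracks predicted rigidity across these classes. The conserved glutathione-binding core is relatively rigid, and the variable loops and C-terminal ends are relatively flexible. This is an association with modelled motion, which leaves open whether selection acts on rigidity itself or on packing and binding.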